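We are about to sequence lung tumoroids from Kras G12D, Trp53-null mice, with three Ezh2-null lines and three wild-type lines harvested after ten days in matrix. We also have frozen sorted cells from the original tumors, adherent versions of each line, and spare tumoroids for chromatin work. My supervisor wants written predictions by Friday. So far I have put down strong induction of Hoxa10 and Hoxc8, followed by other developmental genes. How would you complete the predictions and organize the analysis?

Your expression changes will arise from an uneven loss of H3K27me3. Null tumoroids lose most peaks but keep the mark at Hox and other master-regulator promoters. Rewrite your prediction accordingly: Hox genes should be silent in tumoroids and tumors of both genotypes, while lung-lineage genes that lose methylation, such as Foxp2, should rise. Reserve Hox induction for the adherent lines.

1. Blot for EZH2 and total H3K27me3. Absent Hox transcripts are no reason to discard a line.
2. Sequence all three sample types, and test genotype within each, since a pooled analysis can hide opposite responses.
3. Read the unfiltered Hox counts, and label genes near zero as unexpressed, whatever their fold changes.
4. Map H3K27me3 in the spare tumoroids. Shortlist genes whose peaks vanish or at least halve and whose expression rises in both tumoroids and tumors, with log fold change above 0.5 and FDR below 0.05.
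5. Add back active or catalytically dead EZH2. Only the active enzyme should repress methylation-dependent targets.

Also record media and S-phase fractions. Slower cycling might help EZH1 preserve the mark, but that remains a hypothesis.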